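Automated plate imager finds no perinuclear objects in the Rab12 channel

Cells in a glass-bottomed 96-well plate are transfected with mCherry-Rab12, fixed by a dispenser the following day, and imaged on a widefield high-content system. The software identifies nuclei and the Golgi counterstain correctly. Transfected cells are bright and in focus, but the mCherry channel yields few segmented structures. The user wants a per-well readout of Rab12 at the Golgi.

The first instinct is to adjust the detection threshold, and then to swap the tag to the other terminus. Neither removes the likely cause, which is soluble, overexpressed Rab12 fixed in place around the Golgi pool.

Add a digitonin step ahead of the fixative on a fresh plate, because fixed wells cannot be cleared. Set the dispenser to low speed and load cold buffer containing 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES at pH 7.2. Program two washes, followed by 40 µg/mL digitonin in buffer for 5 minutes with the plate on ice. Follow with one wash, 5 minutes in 5× buffer and a final 1× wash. Dispense fixative last.

Reports from different labs disagree, and the supporting evidence is qualitative HeLa coverslip imaging, so pilot a few wells with unextracted, untransfected and soluble GFP controls. Extend extraction if cytoplasmic GFP persists, and shorten it if cell counts fall or Golgi shape changes. If mCherry disappears, use 1× buffer throughout. The readout covers retained protein only and does not give the membrane-bound fraction in life.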